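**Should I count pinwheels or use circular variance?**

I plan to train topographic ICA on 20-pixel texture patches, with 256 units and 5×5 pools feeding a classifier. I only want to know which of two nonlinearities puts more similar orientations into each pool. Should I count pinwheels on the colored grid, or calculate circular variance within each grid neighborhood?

**Best answer**

Both options measure order in a learned layout, which becomes risky when that layout is taken to represent physical space. Topographic ICA's grid domains can disappear once units are placed at their receptive-field centers, so they exaggerate its resemblance to primate cortex.

Your units may be scrambled in just that way. But you are asking who shares a pool, and the grid defines that exactly. No arrangement of centers in the image can change the answer.

Stay on the grid and use circular variance, since pinwheel counts reflect pool similarity only indirectly. Double each fitted orientation, average the 25 unit vectors in each pool, and subtract the resulting length from one. Choose the nonlinearity with the lower mean.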